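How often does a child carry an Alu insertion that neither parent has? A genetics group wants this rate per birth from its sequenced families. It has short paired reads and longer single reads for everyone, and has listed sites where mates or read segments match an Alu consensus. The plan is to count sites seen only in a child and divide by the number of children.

Most people would first discard calls immediately beside annotated Alus, but two artifacts survive and inflate the rate. Alu arose from 7SL RNA, so 7SL loci yield Alu-like reads while escaping Alu annotation. Therefore drop every candidate within 200 bp of a 7SLRNA annotation. Mates also reach existing Alus from a fragment's length away, so drop pair-only calls within that distance of them. Long, uniquely anchored split reads locate junctions independently of fragment size and skip this second exclusion. Both widths are approximate, so confirm survivors by family PCR before dividing.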